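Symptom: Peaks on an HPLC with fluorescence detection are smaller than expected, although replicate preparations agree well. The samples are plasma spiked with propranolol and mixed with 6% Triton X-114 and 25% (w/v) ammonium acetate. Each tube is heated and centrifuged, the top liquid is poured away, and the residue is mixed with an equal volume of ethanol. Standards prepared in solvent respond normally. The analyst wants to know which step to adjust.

The usual practice is to treat everything left after pouring as extract, but at this salt level the residue may include a second aqueous layer. With 20–30% ammonium acetate, the surfactant can settle between two aqueous layers, and pouring removes only the upper one. The lower one dilutes the drug and carries salt into the vial, whichever detector follows. Because each tube retains a similar amount, precision still looks good.

To correct this, proceed as follows.

1. Centrifuge a freshly prepared and heated plasma tube, count its layers, and find the viscous one.
2. Pour away the upper aqueous layer.
3. If liquid lies beneath the surfactant, lower a microsyringe needle to the bottom and slowly draw that liquid out.
4. Measure the surfactant phase, and only then add the matching volume of ethanol.

A retained layer as large as the extract would roughly halve the injected concentration. If the tube has just two layers, with surfactant at the bottom, pouring was adequate, and you should assay the discarded liquid for unextracted drug.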